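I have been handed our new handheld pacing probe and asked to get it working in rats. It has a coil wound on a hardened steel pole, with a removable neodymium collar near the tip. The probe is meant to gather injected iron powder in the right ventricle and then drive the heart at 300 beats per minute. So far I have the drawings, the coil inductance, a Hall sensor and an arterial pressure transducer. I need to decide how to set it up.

First I must make the field at the heart disappear between pulses. That means removing the collar and replacing the hardened pole with a low-coercivity core, since both can keep pulling at zero current. They would help retain the powder, but even a modest holding field can nearly abolish capture. Loose particles apparently excite the wall by hitting it, and pinned ones only lean on it.

The coil can do the collecting, at a steady 0.2 T and 42 T/m during injection and for 30–60 seconds more. Then I will use square pulses at twice that current, with 40 ms on and 160 ms off. I must resist trimming the gap to limit washout, because that also spoils pacing.

Inductance × current change / driver voltage should give edges of about 20 ms or less, and the Hall sensor will show whether the field really vanishes. How much residual field is tolerable is unknown, so I will aim for none and judge success by synchronized pressure beats, expecting runs of only seconds.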